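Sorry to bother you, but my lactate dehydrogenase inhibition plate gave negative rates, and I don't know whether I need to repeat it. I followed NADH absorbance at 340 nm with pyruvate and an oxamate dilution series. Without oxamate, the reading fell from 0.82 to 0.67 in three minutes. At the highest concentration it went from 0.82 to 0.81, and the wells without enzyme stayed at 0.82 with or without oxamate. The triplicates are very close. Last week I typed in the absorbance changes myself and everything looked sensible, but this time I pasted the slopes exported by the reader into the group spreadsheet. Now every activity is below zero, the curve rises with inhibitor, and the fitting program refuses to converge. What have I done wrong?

Your experiment looks fine, and you don't need to repeat the plate. LDH consumes NADH, so the absorbance falls and the reader correctly reports a negative slope. The spreadsheet expects a positive activity, which is presumably what you typed last week. Oxamate brings the negative slopes closer to zero, so the curve rises, and the fit probably fails because it expects positive values that fall.

1. Multiply all the exported slopes by -1, including the blanks. Avoid taking absolute values, because that turns noise around zero into apparent activity.

2. Check the units. Your uninhibited wells should give about 0.050 absorbance units per minute, and the highest oxamate about 0.003. If the control reads 50, the export is in milliabsorbance units per minute, and if it reads 0.0008, it is per second. Check also whether the spreadsheet expects a rate or the total change, so that it doesn't divide by three minutes again.

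3. Subtract the no-enzyme rate, which is essentially zero here, and express each result as a percentage of the uninhibited rate. The curve should now fall from 100% to roughly 7%.

4. Refit with a four-parameter logistic, starting with a top of 100, a bottom of zero and an IC50 near the concentration that halves the rate. If the program takes log concentrations, use the zero-oxamate wells for normalisation and leave them off that axis.

A separate, labelled column for the sign conversion will let you paste future exports straight in while keeping the raw slopes intact.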